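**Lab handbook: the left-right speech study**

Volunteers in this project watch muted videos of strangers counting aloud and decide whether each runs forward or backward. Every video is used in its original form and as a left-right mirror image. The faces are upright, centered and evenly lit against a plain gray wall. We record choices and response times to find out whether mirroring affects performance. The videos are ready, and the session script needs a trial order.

Mixing conditions causes trouble when an obvious manipulation, such as turning a face upside down, makes it look abnormal. That impression may leak into "backward" answers, and switching may cost time, so such factors belong in counterbalanced blocks. A mirrored stranger, however, looks like any other upright person and suggests neither answer. Use ordinary randomization.

1. Shuffle all four combinations together, afresh for each volunteer, so that practice and fatigue are spread across conditions.
2. Use every video equally often in each combination, because content such as blinks affects difficulty and bias.
3. Enable the keys when the video ends, so that viewing time is matched.
4. Find each volunteer's "forward" rates for forward videos (H) and backward videos (F), separately for originals and mirror images. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, with z the inverse cumulative normal, to distinguish sensitivity from preference.
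5. Make paired comparisons of d′, c and log response time, since everyone sees both versions. No blocked control is needed to interpret them.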